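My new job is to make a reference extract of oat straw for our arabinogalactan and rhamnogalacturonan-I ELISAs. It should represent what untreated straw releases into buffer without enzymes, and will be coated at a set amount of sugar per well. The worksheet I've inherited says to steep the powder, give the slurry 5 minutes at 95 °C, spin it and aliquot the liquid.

Anyone's first instinct would be to follow the worksheet. Yet heating untreated switchgrass or corn stover in buffer like this substantially weakens both soluble signals, presumably by precipitating proteins that the glycans are attached to. Oat might be no different, and then every aliquot would carry the same unnoticed loss. I can check by heating one duplicate slurry and reading it beside an unheated one with both antibodies at equal sugar. With no enzyme to inactivate, I'll make the reference batch unheated, clarify it cold and freeze the aliquots.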